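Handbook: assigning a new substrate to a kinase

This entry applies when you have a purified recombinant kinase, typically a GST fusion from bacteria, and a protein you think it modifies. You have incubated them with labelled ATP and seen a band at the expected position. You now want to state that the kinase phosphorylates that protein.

Most people would first repeat the reaction with a known substrate and a kinase-dead control. However, a GST-fusion preparation can phosphorylate something the untagged kinase does not and still pass both tests. The known substrate proves only activity, and the mutation abolishes genuine and tag-enabled labelling together. Papers using the same fusion may share the problem.

1. **Cleave GST from half of one batch and mock-treat the remainder.** This is the decisive comparison, because the whole signal may depend on the tag. Remove free GST and protease, then confirm cleavage and integrity on a stained gel.
2. **Prepare a small-tag version, ideally also from another host.** This gives independent evidence, since GST might either alter the enzyme or bring along a contaminant.
3. **Run every form on both substrates.** Match molar concentrations, times and exposures so that signals are comparable. Keep the dead control.
4. **Titrate into the linear range and calculate a ratio.** Use (candidate signal − background) / (known substrate signal − background). This distinguishes altered specificity from a general loss of activity.
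5. **Put the activity in context.** Titrate any kinase already known to modify the site, because yours may be far weaker. Test the substrate's native assembly too, because a site available on the isolated protein may be unavailable there.
6. **Match the claim to the outcome.** Similar ratios and an inactive dead mutant support direct phosphorylation in vitro, reported with its relative efficiency. Losing only the candidate signal indicates dependence on the tagged preparation. Losing both suggests enzyme damage. If you assayed only the fusion, state that tag independence is untested.

Skip the tag comparison if untagged enzyme already works under comparable conditions. Evidence for this artefact is narrow and its frequency unknown, so check your own enzyme. A blank lane may hide weak activity, and no outcome here establishes a cellular role.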